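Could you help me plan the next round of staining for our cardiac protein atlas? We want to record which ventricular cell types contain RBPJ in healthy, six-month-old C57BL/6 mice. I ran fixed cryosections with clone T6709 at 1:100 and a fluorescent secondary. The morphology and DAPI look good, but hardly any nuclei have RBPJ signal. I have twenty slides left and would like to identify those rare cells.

Images like yours arise when an antibody reports a protein's state rather than its presence. T6709 staining follows Notch activation, which is low in healthy adult myocardium. RBPJ itself is present in both myocytes and non-myocytes, so cataloguing those rare cells would miss most of its distribution. I suggest this plan.

1. Obtain an antibody against total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling, also sold as anti-RBPSUH.
2. Spend four slides comparing it with T6709, each with and without heat retrieval. Experience differs between labs, and the evidence is mostly chromogenic, so your fluorescence needs its own test.
3. After blocking in 5% BSA, leave D10A4 at 1:300 and mouse anti-α-actinin on overnight at 4°C.
4. Give the secondaries an hour at room temperature, and include wheat germ agglutinin and DAPI to match nuclei to cells.
5. Look for distinct nuclei over faint cytoplasm, checking specificity on knockout tissue if you can borrow some.

Build the atlas from the total-RBPJ images, and save T6709 for questions about signaling.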